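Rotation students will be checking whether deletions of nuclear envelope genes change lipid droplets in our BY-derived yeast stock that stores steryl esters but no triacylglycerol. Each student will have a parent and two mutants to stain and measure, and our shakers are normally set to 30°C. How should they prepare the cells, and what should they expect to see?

1. Grow cultures at 37°C for 24 hours. At 30°C, droplets can be few and small, and even seipin loss can look mild. Expect more droplets after warming, probably partly from extra steryl ester.
2. Include sei1Δ, which should show both tiny and supersized droplets. Your own mutants may not respond to warming.
3. Check viability, since heat may harm cells. It also changes membrane lipids.
4. Compare whole size distributions, because means can hide opposite changes.
5. Record a negative only when sei1Δ is clearly abnormal. Otherwise, check imaging resolution and repeat.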